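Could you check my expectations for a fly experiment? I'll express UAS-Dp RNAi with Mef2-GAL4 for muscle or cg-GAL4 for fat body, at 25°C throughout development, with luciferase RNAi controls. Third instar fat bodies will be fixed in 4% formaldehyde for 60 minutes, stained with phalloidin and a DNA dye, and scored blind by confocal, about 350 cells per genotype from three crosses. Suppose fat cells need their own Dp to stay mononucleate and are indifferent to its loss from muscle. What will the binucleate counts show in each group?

Scoring binucleate cells is most familiar in dividing tissues, where it reports failed cytokinesis, so it is worth asking whether it transfers to larval fat body. These cells finish dividing in the embryo and then grow by endocycling. If Dp mattered only during those early divisions, cg-GAL4 knockdown might arrive too late. However, E2F/Dp continues to regulate the endocycle and cell-cycle gene expression throughout larval growth, and the driver is active for days before you dissect. Given your premise that the cells need Dp to stay mononucleate, there should be ample time for a defect to appear, although partial knockdown may limit its frequency.

The count also relies on assigning nuclei to the correct cell. Fat body suits this well, being essentially a single sheet of large polygonal cells with prominent nuclei and cortical actin. Formaldehyde preserves phalloidin binding, and an hour is reasonable for this tissue. Lipid droplets can displace nuclei and folds can superimpose them, but short confocal stacks resolve both. Such errors should be rare and are unlikely to mimic a difference between genotypes.

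Finally, cg-GAL4 is also active in haemocytes, so it is not strictly specific to fat body. That would matter when proving cell autonomy from scratch, but it does not alter the prediction under your assumption. Mef2-GAL4 should leave fat-cell Dp intact, since RNAi does not spread appreciably between fly tissues in this setting.

You should see binucleate cells clearly above background in cg-GAL4 with Dp RNAi, probably as a minority of cells. Mef2-GAL4 with Dp RNAi should match its luciferase control, and both luciferase groups should be at or near zero. The exact frequency cannot be predicted from the premise, but even an illustrative 5% would give about 18 binucleate cells out of 350, readily distinguishable from none or one in the other three groups.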